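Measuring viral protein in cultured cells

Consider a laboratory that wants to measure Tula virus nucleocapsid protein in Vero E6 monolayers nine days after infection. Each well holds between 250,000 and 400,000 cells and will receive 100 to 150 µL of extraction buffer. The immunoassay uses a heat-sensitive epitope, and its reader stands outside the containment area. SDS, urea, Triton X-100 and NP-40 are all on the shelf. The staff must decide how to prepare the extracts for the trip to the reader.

It is tempting to choose the strongest denaturant and confirm it against virus stock. Neither step establishes safety. Unheated 1% SDS sharply reduces free hantavirus, yet infected monolayers can remain infectious after half an hour in it. Viscous lysate may shield virus, or there may be too little detergent per cell, but the cause is unknown. Both 8 M urea and 1% Triton X-100 can also fail. A treatment must therefore be tested on the infected cells themselves.

First, choose 0.5% NP-40 for 30 minutes at room temperature as the candidate. Mild as it is, it can leave no detectable infectivity. Heat is worth adding where an assay tolerates it, although heated lysates need separate validation.

Second, reproduce the hardest case. Here that means 400,000 infected cells in 100 µL of complete buffer, in at least three replicate wells.

Third, remove the reagent by diluting and concentrating twice on a 100-kDa ultrafilter. Take saline-treated infected cells through the same handling to confirm that virus survives it.

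Fourth, add a small amount of virus to processed uninfected lysate. Micelles can stay above the filter, and unless this spike grows, negative results are uninterpretable.

Fifth, culture the retained material on fresh cells for at least 7–9 days, preferably with additional passages. Examine the supernatant by immunostained plaque assay, because hantaviruses barely alter a monolayer's appearance.

Finally, score the treatment as pass or fail. Both controls must be positive and every treated replicate negative. Survivors multiply during culture, so the final titre cannot be converted into a percentage killed.

The evidence for NP-40 is limited, and a negative result is only as good as the assay's sensitivity. It does not extend to tissues, detergent mixtures, other concentrations or other virus families. Extracts leave containment only after a local pass and biosafety approval.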